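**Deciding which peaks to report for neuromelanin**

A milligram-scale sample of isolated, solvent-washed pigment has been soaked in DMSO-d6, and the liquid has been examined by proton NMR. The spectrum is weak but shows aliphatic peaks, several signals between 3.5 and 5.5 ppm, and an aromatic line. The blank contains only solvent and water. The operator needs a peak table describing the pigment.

**Action:** Re-extract the same solid two or three times and measure diffusion before filling in the table. Each time, use 0.7 mL of new DMSO-d6 for about 1 mg, stir very slowly for 48 hours, and centrifuge. You do not need to sonicate. Run each clear supernatant with WATERGATE suppression, about 8,000 scans at 400 MHz and 1.5 Hz line broadening. For water-suppressed DOSY, begin with a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths.

**Cause:** Some 95% of the pigment stays undissolved. This explains the weak spectrum and lets minor compounds released by the solid pass for aromatic or protein parts of the pigment. They never enter the blank.

**Interpretation:** Dolichol should keep appearing at 1.6, 2.0 and 5.1 ppm. A line at 7.2 ppm is lost within two or three extractions and should not be entered as melanin. Signals at 3.7, 4.6 and 5.5 ppm, probably from associated protein, also leave. Query anything that outpaces the 5.1 ppm peak in DOSY.

**Limit:** The finished table will mostly describe lipids and cannot give melanin content.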